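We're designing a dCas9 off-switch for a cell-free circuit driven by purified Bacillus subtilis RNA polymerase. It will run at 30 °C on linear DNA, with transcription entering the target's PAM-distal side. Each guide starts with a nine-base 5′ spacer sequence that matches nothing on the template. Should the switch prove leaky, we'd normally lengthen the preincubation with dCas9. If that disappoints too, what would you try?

I'd examine the end at which the switch gets forced open. When a motor unpairs two strands, an overhang at its entry point probably eases the first step. Longer preincubation only improves loading, and cannot prevent removal afterwards.

Your nine bases sit at that entry point. They may add leak that you would wrongly blame on poor binding.

We know that an unpaired 5′ extension weakens dCas9 against E. coli polymerase arriving PAM-distally, and that extensions help when they span the bubble and pair with the displaced DNA strand. Your enzyme needs its own test. Delete the nine bases from one guide, and in another replace them with a seven-base inverted repeat complementary to that strand. Compare both with the original at equal reaction times. If the rule transfers, deletion should reduce the leak and the repeat should reduce it further.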